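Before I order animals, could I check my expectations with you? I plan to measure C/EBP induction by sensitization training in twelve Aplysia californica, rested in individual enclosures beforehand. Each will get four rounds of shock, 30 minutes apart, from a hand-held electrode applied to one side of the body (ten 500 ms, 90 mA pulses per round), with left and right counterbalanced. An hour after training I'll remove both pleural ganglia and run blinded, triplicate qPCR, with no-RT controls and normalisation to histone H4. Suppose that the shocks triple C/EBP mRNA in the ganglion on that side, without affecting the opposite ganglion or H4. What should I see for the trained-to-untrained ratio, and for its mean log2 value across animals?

Let's look at what relative qPCR relies on. It grew up largely around mammalian cells and tissues, and assumes comparable RNA recovery, a stable reference and a comparator that represents the baseline. Our ganglia are small, salty and wrapped in sheath, but those properties are shared by both sides, and H4 corrects for differences in recovery. Because the tripling applies to the whole ganglion, we needn't allow for dilution by unresponsive cells.

One property worth checking is that many histone mRNAs lack a poly(A) tail, so oligo(dT) priming could copy H4 poorly. To bias our ratio, however, that inefficiency would have to differ systematically between trained and untrained sides, and we have no reason to expect that. Including random primers avoids the issue, and the no-RT controls will reveal any genomic contribution.

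We also have a living animal that responds to handling, electrode contact and dissection. Could those induce C/EBP themselves? A shared fold change would cancel within each pair. A shared additive increase would compress the ratio, but it would need to equal the entire resting level to turn three into two. That is unlikely with rested animals and prompt dissection, since new transcripts take time to accumulate. Electrode contact is one-sided, so it wouldn't cancel, but a light touch is a very weak stimulus beside repeated 90 mA shocks and is unlikely to add much.

We should therefore see a trained-to-untrained ratio of about 3 and a mean log2 ratio of about +1.58, compared with zero for no effect. With amplification near 100% efficiency, C/EBP will cross threshold about 1.6 cycles earlier on the trained side after H4 normalisation, giving a ΔΔCt of about −1.58. Individual animals will scatter around that value, whichever side was shocked, and the plan is sound as it stands.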